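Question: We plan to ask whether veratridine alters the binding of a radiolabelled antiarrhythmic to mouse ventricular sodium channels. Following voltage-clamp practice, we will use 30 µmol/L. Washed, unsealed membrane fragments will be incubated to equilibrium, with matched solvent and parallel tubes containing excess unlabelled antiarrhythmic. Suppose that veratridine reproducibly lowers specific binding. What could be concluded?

Model answer: Nonspecific sticking of the label is the obvious objection, but the tubes with excess unlabelled drug allow it to be subtracted. The concentration has also been moved between assays, which is risky when the new one magnifies a small initial action. Intact, paced mouse myocytes probably do this by retaining sodium and then calcium, so that nanomolar veratridine disturbs them and micromolar doses destroy them. Could lost binding merely reflect such damage?

That would require an enclosed cytoplasm, ion gradients and repeated excitation. Unsealed fragments have none of these, so nothing can accumulate. The signal depends directly on how many channels are occupied, which makes a micromolar concentration appropriate. The assay should run at 30 µmol/L as planned, and the result would show that veratridine reduces the antiarrhythmic's binding, whether competitively or allosterically.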